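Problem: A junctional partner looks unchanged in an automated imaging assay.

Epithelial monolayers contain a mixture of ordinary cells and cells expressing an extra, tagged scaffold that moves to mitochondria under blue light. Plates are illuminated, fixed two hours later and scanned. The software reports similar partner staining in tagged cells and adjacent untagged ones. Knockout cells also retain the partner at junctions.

Do not conclude independence yet. Abruptly trapping a scaffold can disrupt complexes despite endogenous protein, even in untargeted neighbors. Release may fade within an hour and never appear in knockouts.

Fix wells as soon as the scaffold relocates, then at short intervals through the first hour and hourly afterward. Plot cytoplasmic partner intensity against distance from tagged cells, keeping directions separate. Normalize to cells where the curve reaches baseline, and include illuminated wells without tagged cells.

This behavior is known from Dishevelled in fly wings, so test yours with and without endogenous scaffold.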